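Dear colleague,

To learn whether a peptide weakens sodium currents by dislodging a channel from its anchor, physiologists record from cultured sensory neurons. Resting neurons show nothing, and recording more is unlikely to help. Sensitized neurons reveal the reduction, probably because they deliver extra channels that depend on anchoring. Some contributions become measurable only when a system is working hard.

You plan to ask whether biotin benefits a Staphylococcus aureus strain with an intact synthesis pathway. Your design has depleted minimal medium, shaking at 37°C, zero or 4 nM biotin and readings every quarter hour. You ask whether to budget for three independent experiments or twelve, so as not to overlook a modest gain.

Either budget repeats the same unchallenging condition. Replication reduces noise, but it cannot uncover an effect that the condition has removed. Your cells at their optimum stand where the resting neurons do, and your vitamin where the peptide does. Twelve experiments could leave you confidently, and wrongly, calling it useless.

Your equivalent of sensitization may be cooling. Biotin that does nothing for S. aureus at 37°C can trim its doubling time at 30°C from nearly four hours to about two and a half. This hasn't held in everyone's hands, so begin with three independent experiments at each temperature. Wash the cells, dilute to OD600 0.0001, and give the cooler plates about 40 hours. Let the difference and variability you find at 30°C decide whether you need more.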